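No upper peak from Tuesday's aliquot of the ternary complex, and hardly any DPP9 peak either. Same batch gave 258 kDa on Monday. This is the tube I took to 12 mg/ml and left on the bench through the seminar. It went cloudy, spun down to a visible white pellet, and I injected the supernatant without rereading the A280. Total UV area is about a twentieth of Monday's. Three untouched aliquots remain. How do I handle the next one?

Keep the next aliquot cold, skip the concentration step if you can, and inject it promptly. The white pellet and twentyfold loss of UV area say that most of the protein precipitated, DPP9 included. Simple dissociation would have left a substantial DPP9 peak. High concentration plus time at room temperature is the likely cause, so the untouched aliquots are probably fine.

1. Thaw one quickly in your hand, put it straight on ice, and have the column already equilibrated in Monday's buffer.
2. Spin at about 16,000 g for 10 minutes at 4 °C and look for a pellet.
3. Read the supernatant's A280 just before injecting. Check 320 to 340 nm too, where a raised baseline warns of aggregates.
4. Match Monday's concentration and volume. For SEC-MALS, 100 µl at 1 to 2 mg/ml is usually plenty.
5. If you must concentrate, do it at 4 °C in spins of a few minutes, mixing between them because protein piles up at the membrane. Stop at the lowest concentration you can use, or at the first haze.

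Check column pressure and run a buffer blank beforehand, in case Tuesday's injection left fine aggregates behind. If you still have the pellet, run it on a gel beside the supernatant to confirm where the protein went.

If the peak returns at about 258 kDa with normal area, carry on. If this aliquot also clouds or loses material, and Monday's sample had never been frozen, suspect freezing and thawing. In that case, leave the last two frozen and add 5 to 10% glycerol before flash freezing the next batch.

Should you really need 12 mg/ml, test a few microlitres first at 3, 6 and 12 mg/ml, on ice and at room temperature, then spin and reread after an hour. That separates a concentration limit from a temperature problem.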